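A sea urchin larva has a narrow band of ciliated cells, confined by two signals, BMP and Nodal. Inhibit BMP with a little Smad6, and band identity spreads over one side. Use slightly more and it spreads everywhere, probably because Nodal's related machinery is blocked too.

Now consider amyloid. A chaperone that stops harmful clusters from forming on fibrils also inactivates clusters born from free protein, so these seem to have come from fibrils. Each inhibitor does two jobs while we remember only one.

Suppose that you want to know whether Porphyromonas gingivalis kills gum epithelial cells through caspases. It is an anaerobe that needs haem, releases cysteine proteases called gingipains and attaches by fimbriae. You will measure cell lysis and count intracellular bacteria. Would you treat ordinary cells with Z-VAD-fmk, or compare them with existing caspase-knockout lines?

Notice that the drug would meet two sets of enzymes with similar catalytic chemistry. If both promote the outcome and both are blocked, the familiar set looks too important. Caspases are our BMP or fibril route, and gingipains are the possible second target, now belonging to another species.

This is only a suspicion, but it has a precedent. Z-VAD-fmk inhibits purified staphopain A, a Staphylococcus aureus protease that promotes apoptosis-like death, and whose loss leaves early bacterial counts untouched. Choose the knockouts, then. If you also want the drug, first titrate it against purified gingipains with fluorogenic substrates, covering your working dose. Should it inhibit them, protection alone cannot be reported as caspase dependence.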